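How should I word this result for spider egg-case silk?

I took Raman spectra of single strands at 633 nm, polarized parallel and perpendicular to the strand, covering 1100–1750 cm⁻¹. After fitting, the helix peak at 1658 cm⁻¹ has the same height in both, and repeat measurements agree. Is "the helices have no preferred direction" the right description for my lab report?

You can't tell yet. Coexisting α- and 3₁-helices, both aligned, can offset each other at 1658 cm⁻¹, and repeating the measurement won't expose that. Fit your spectra together and get (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹ too. Randomness is defensible only if all are near zero with tight errors. If 1266 and 1416 clearly aren't, you have oriented helices, probably both types. Don't trust 1241 by itself, as it includes β-sheet. This effect isn't widely established, so cross-check with polarized infrared near 1265 cm⁻¹.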